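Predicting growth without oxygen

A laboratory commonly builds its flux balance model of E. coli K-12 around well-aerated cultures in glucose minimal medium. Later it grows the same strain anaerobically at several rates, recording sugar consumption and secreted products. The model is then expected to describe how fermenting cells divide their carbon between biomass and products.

Replace both aerobic ATP maintenance parameters before simulating fermentation. Their combined demand, about 70 mmol/gDW/h in fast growth, probably reflects overestimated respiratory efficiency in part. Anaerobic demand is only about 20 and barely changes with growth rate, so merely removing oxygen sends too much carbon to products.

Set oxygen uptake to zero, impose measured growth and succinate secretion, and find the demand J that makes minimum glucose uptake equal each observation. Fit J = NGAM + GAM × μ, where μ is growth rate, allowing GAM to approach zero. Because laboratories disagree, test the result on reserved acetate, ethanol and formate measurements.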